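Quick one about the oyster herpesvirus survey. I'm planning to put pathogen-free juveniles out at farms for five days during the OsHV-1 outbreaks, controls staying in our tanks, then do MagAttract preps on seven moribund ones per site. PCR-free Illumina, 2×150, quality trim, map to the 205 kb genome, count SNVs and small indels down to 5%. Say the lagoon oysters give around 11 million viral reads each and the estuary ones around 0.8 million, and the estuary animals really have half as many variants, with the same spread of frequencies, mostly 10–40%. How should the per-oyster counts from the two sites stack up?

Let's turn reads into depth first, since a roughly fourteenfold gap could make the estuary oysters look less diverse just because we miss variants. Eleven million reads of 150 bases over 205 kb give about 8,000×, and 0.8 million give about 585×. If we allow a generous third for trimming, overlapping mates and duplicates, we keep roughly 5,400× and 400×.

Now we put those beside the frequencies. At 400×, a 10% variant has about 40 supporting reads, give or take six, against a cutoff of 20. A 40% variant has about 160. We would need depth to fall to around 50–100× before losing an appreciable share of even the 10% variants. Those very near 5% will cross the line in either direction, but few of ours sit there. Detection has essentially saturated at both sites.

Could the deeper samples gain false variants instead? Errors at roughly 0.1–0.5% give one or two reads per position at 400×, and about 5–27 at 5,400×, where the cutoff is 270. Because our threshold is a fraction, it rises with depth. The libraries are also PCR-free, so we are counting largely independent molecules, with no early amplification errors posing as variants. The inverted repeats may map ambiguously, but that affects the same regions at both sites.

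So we should see the real difference, with estuary oysters giving about half as many variants per animal as lagoon oysters. If a typical lagoon animal has 100, we expect about 50 in an estuary one, using the same 5% threshold and callable regions. Downsampling the lagoon data to 0.8 million reads should barely move the counts.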